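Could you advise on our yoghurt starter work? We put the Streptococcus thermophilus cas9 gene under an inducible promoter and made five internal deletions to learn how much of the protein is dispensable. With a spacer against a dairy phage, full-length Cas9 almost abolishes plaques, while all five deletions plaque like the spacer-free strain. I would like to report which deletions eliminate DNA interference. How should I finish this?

Test plasmid transformation first. Plaques grow through repeated infections, which may overwhelm weak defence, whereas a colony depends on plasmid establishment in one cell.

Induce Cas9 and guide before making cells competent, including full-length and spacer-free strains. Transform three independent batches with empty vector, a protospacer-plus-PAM plasmid and a known escape version. Calculate log10(empty/target efficiency) and subtract the spacer-free value. A reproducible reduction that the escape mutation removes means activity survives.

The evidence for this sensitivity advantage is narrow and comes from E. coli, so check it with a known weakened Cas9.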